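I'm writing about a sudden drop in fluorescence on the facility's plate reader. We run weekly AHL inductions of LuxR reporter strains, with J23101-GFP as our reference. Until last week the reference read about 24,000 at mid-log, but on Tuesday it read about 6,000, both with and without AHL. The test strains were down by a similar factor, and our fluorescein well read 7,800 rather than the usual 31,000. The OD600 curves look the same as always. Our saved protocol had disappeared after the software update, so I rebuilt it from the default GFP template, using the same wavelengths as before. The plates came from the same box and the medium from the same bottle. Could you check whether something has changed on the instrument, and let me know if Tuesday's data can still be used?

The likeliest explanation is a lower detector gain in the rebuilt protocol. Your fluorescein and reference both fell fourfold with normal growth, which points to the measurement rather than the cultures. Tuesday's data are probably usable.

To confirm, compare the settings recorded in an old results file with Tuesday's, or send me both files:

- Check gain first. If the template uses automatic gain, replace it with your previous fixed value.
- Then check top versus bottom reading, focal height, plate definition and bandwidths, which can all change the signal at identical wavelengths.

Restore any differences and read fresh fluorescein at your usual concentration and volume. A reading near 31,000 settles it. If it stays low with matching settings, we will need to test the lamp and optics and ask the manufacturer whether the update changed the signal scaling.

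For Tuesday's data, subtract that plate's blanks, divide by OD, and express activities relative to its J23101-GFP reference. Those ratios should be comparable with earlier weeks, provided the gain stayed constant throughout the run. For absolute comparisons, scale each run to its own blank-subtracted fluorescein. Repeat only measurements that now sit close to background, most likely the uninduced wells, since these can distort fold induction.

Once the protocol is restored, export a copy somewhere off the instrument computer so that it survives the next update.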